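## A low PDI does not establish uniform vesicles

When sizing block copolymer vesicles by dynamic light scattering (DLS), it is unsafe to read a polydispersity index (PDI) below 0.1 as proof of a narrow distribution. In water, a mixture of spheres and vesicles can give the same low PDI as uniform vesicles. Vesicle batches below 0.1 can also span a broad size range, judging by visual inspection of transmission electron microscopy (TEM) images.

Ranking by PDI can reverse the order given by small-angle X-ray scattering (SAXS), though the evidence for a large reversal rests on a mixed-shape sample.

## What to do

1. Record DLS diameter and PDI, starting at 0.1% w/w in deionized water.
2. Assign morphology by TEM and flag mixtures. A vesicle-only SAXS model may inflate their spread, but TEM catches them either way.
3. Record SAXS, starting at 1.0% w/w, and look for multiple fringes, which accompany narrow distributions. You may need synchrotron data.
4. Fit a vesicle model. One workable approach uses Gaussian distributions of radius and membrane thickness, sets the structure factor to 1, fixes the stabilizer radii of gyration and excludes smeared points near the beamstop.
5. Report the standard deviation of the mid-membrane radius as a percentage of its mean. About 15% is relatively narrow, and about 30% is broad.

Together, TEM and SAXS distinguish batches with identical PDIs.

## Why PDI can mislead

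DLS is intensity-weighted, favors large particles and does not identify shape. These properties are a possible explanation for the misleading values. The square root of PDI approximates the intensity-weighted relative width only for narrow, single-population samples, so quoting it assumes the uniformity you need to establish.

## A quick check

Image a low-PDI batch across several TEM fields, and do not call it narrow if shapes are mixed or sizes vary widely. Treat a uniform-looking batch as provisionally narrow pending a measured width; without SAXS, first try measuring several hundred vesicles, preferably by cryo-TEM.

## Where this applies

The problem occurs in aqueous PHPMA400 dispersions stabilized by PEG113/PMPC28 or PEG113/PEG45. Among pure PEG113/PMPC28 vesicles, PDI does separate relatively narrow batches from broad ones. Liposomes, other membrane polymers, other solvents and multi-angle DLS are untested, so treat a low PDI there as provisional.

By default, use DLS for screening, and call batches narrow or rank them only after checking morphology by TEM and fitting the radius spread from SAXS.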